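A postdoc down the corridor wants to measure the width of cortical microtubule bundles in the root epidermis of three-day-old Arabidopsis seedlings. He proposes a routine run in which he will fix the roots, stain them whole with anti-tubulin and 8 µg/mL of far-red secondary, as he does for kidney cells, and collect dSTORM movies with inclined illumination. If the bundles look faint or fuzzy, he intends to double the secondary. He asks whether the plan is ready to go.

The plan needs a much lower secondary concentration, and its fallback should be dropped. Overloading whole-mount Arabidopsis roots with fluorescent secondary adds background and makes each localization less precise, so bundles would measure too wide. Doubling the dose would make that worse. His 8 µg/mL also falls within the animal-cell range of 1-10 µg/mL, which can produce no clear filaments in roots, although the support for this is accumulated bench practice and not a paired experiment.

The inclined beam is worth keeping, set just under the critical angle, but it will not compensate for standard labeling on its own. He should set the primary at 1.0 µg/mL and start the secondary at about 0.04 µg/mL, a 200-fold reduction. Going much lower is unwise, as microtubules come out incomplete in practice.

Because other groups' results are mixed, his first run should put matched roots at 0.04, 0.1 and 8 µg/mL through the same imaging and analysis. He should expect lower background and tighter localization in the dilute samples, and measure his bundles at the concentration that gives the best precision with filaments still continuous.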